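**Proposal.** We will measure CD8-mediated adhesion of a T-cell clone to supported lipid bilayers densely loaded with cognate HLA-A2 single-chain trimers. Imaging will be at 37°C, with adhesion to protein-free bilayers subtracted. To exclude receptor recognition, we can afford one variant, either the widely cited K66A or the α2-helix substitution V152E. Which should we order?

**Review.** Sticking to the lipid is the obvious concern, but your subtraction covers it. Mine is that a single edit is being counted as complete removal. Partly suppressed activities can have large effects in a system that amplifies them. Bacteria carrying a switched-off, hyperactive transposon enzyme can still die out, probably because slight leakage causes damage over successive generations.

Here dense ligand and sensitive T cells could supply the amplification. Residual receptor signalling would strengthen adhesion, and you would overestimate what CD8 does alone.

Order V152E. On CHO cells it silences two unrelated specificities and, where examined, keeps CD8 function. K66A can leave recognition and reduce expression despite the tether. Neither result is assured on bilayers with your clone, so incubate for three hours at your highest loading, and require CD107a, IFN-γ and TNF to match trimer-free bilayers.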